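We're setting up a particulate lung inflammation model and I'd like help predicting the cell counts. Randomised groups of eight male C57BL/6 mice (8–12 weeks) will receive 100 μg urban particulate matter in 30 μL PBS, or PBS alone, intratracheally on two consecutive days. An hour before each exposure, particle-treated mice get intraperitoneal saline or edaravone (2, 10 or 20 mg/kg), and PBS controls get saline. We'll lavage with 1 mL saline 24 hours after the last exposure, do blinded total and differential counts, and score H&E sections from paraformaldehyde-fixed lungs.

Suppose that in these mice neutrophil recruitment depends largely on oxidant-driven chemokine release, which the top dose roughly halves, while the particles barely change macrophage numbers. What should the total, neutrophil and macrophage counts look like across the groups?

Your counts reflect cells that leave the blood, enter the airspaces and then come out in the lavage. Control lavage should contain mostly macrophages, so particles will add a neutrophil population on top of a fairly constant baseline. Sampling 24 hours after the second exposure should catch that influx well.

At the source, edaravone could mimic protection by lowering circulating neutrophils, or obscure it by injuring the lung, and you have no drug-only group to show this. However, it would need to cause substantial neutropenia or inflammation after only two injections. These doses are within the usual rodent range, and neither effect is expected, so I wouldn't change the prediction for it.

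During recovery, some cells will stay in the tissue, and activated macrophages can adhere more firmly. Particles may also obscure some cells on the slides. To create a false halving, these losses would have to differ greatly between groups given the same particle load, which is unlikely. Record the recovered volumes and calculate absolute numbers, because macrophage percentages will fall as neutrophils arrive even if their number is unchanged.

You should see very few neutrophils in PBS controls, a large rise with particles plus saline, and a graded reduction with edaravone. Expect little change at 2 mg/kg, probably an intermediate effect at 10 mg/kg, and roughly half the influx, or a little more, remaining at 20 mg/kg. Macrophage numbers should be similar in all five groups. Totals will follow the neutrophils but fall proportionally less. As a rough illustration, with 100,000 macrophages throughout, neutrophils might go from near zero in controls to 200,000 with particles and 110,000 at the top dose. Totals would then be 100,000, 300,000 and 210,000, leaving even the best-protected group clearly above control.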